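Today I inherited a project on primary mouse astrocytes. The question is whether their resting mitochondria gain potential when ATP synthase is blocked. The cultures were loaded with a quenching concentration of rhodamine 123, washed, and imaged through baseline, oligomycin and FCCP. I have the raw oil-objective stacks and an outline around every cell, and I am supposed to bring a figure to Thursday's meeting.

What would those outlines actually measure? They would mostly collect mitochondrial light, which this assay treats as fixed. Yet oligomycin can dim the mitochondria themselves, and a few percent would resemble substantial dye uptake from the cytosol. That artifact is established in insulinoma cells. I don't know whether astrocytes share it, so my figure has to test for it.

Above all, I need a cytosolic readout without mitochondria, and the nucleus offers one. To find clean pixels, I'll apply a spatial high-pass filter, project each pixel's maximum across time, and keep nuclear patches that no mitochondrion crosses. Their intensities must come from the original, background-subtracted stacks, divided by baseline. I'll check that they climb with FCCP.

The figure will overlay nuclear, filtered mitochondrial and whole-cell traces. A nuclear decline after oligomycin would support real hyperpolarization, although it wouldn't give me millivolts. A decline confined to the other two would point to dimming. Wherever I cannot resolve a clean nuclear patch, I'll leave that cell's oligomycin response uninterpreted.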